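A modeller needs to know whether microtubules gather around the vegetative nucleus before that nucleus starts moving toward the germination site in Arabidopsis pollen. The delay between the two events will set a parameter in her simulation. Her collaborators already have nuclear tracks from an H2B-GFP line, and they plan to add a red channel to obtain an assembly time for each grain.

Make that channel LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain. The choice follows from how the delay is measured. Assembly registers only when filaments outshine the surrounding cytoplasm. In grains, tagged tubulins lack that contrast for unresolved reasons, even natively expressed pollen isoforms in their respective mutants. EB1 also fails, so neither yields an assembly time. MBD decorates existing microtubules in grains and tubes, making onset visible. Because binding can cause bundling, use moderate expression, which normally preserves germination, growth and fertility. Findings differ between labs, so verify the timing by immunostaining wild-type grains fixed at intervals.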